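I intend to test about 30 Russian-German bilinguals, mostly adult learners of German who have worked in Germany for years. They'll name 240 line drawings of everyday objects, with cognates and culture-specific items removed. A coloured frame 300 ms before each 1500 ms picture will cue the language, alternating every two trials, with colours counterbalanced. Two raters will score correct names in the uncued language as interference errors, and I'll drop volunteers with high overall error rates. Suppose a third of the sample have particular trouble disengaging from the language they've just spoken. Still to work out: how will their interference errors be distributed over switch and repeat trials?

With the language alternating every two trials, half the trials are switches and half are repeats. On a switch trial, the language just spoken is the wrong one, so any failure to disengage from it favours an intrusion. On a repeat trial, that language is normally the one required, so the same persistence is harmless or even helpful.

Could wrong-language answers simply mean that someone doesn't know the German word? That would have to happen often to swamp the pattern, and these people have worked in Germany for years, the pictures show everyday objects, and volunteers with high error rates will be dropped. Besides, an unknown word is equally unknown on switch and repeat trials. The occasional gap would add a few errors to both, mostly Russian names on German trials, without creating or removing an excess on switches.

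The 300 ms cue and predictable sequence allow some preparation, but people who are slow to disengage are the least likely to finish it in time. I'll compare each participant's switch and repeat error rates, separately for each language.

The affected third, about ten people, should make their interference errors mainly on switch trials, by carrying on in the language they have just used. Their repeat-trial rates should stay low and close to everyone else's, giving them a larger switch-minus-repeat difference than the rest of the sample.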